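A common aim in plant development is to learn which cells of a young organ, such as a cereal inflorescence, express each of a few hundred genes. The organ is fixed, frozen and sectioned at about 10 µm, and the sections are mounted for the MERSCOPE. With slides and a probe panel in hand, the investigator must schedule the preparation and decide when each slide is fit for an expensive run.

The instrument identifies transcripts from fluorescent spots recorded over successive imaging rounds. Beforehand, RNA is anchored in a gel, and protease and detergent strip away other material. Animal sections become transparent, which provides a convenient endpoint. Plant sections can remain visible for days and still yield good data, probably because their walls survive. Waiting for transparency may therefore exclude every usable slide. Clearing should instead be timed, and readiness judged by fluorescence, because background light is what competes with the spots.

Mount spare sections, as adhesion, RNA integrity and transcript capture vary. Before hybridization, image autofluorescence at 10× in the DAPI channel and note the illumination. Photobleach in 70% ethanol for 3–8 hours, then image at identical settings, favoring longer times when the tissue stays bright.

Following hybridization and gel embedding, digest in clearing buffer with proteinase K for one day at 47 °C. Move the slide into clearing buffer without enzyme at 37 °C for one to four days, until the instrument is available. Visible tissue alone never justifies another digestion.

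On the day of the run, inspect autofluorescence before staining and bleach for a further 3 hours if it is still high. Stain with DAPI and PolyT and confirm the result microscopically. The slide is ready when digestion is complete, autofluorescence has declined and nuclei contrast clearly with their surroundings.

The decoded data provide the final check. For a panel of about 200 genes, rough guides are 80–150 transcripts per cell after filtering, blank barcodes near 0.3% of detections, and a Spearman correlation of 0.6–0.7 with matching bulk RNA-seq. These values depend on the panel, and known markers should also appear in their expected tissues.

No numerical background cutoff exists, so compare saved inspection images with the outcomes of early runs. The schedule rests on limited experience with young wheat and may not be optimal. Thick, lignified or heavily pigmented material requires its own pilot.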